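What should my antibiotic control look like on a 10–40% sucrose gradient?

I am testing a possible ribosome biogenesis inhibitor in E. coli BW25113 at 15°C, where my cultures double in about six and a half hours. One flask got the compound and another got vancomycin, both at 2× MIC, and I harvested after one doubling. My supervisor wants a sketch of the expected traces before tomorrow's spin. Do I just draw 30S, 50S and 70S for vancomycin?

A full doubling in vancomycin at 15°C is the detail that matters. Draw those three peaks plus a feature near 40S, midway between the subunits. Leave its height open, because the evidence is slim and the suggested cause, lysis, is unproven. Tomorrow's spin will check it. Authentic 50S precursors land there too, so a similar bump with your compound would settle nothing. Repeat with radiolabeled uridine and a five-minute harvest. Believe you have a precursor when it shows up promptly, carries unprocessed rRNA and assembly factors, and chases into mature particles once the drug is gone.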